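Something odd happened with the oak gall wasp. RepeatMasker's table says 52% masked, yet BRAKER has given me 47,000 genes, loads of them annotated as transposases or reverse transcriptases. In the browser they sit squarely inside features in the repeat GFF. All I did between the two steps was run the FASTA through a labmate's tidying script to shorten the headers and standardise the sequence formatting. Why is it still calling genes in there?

The tidying script almost certainly converted your sequence to uppercase. Softmasking is stored only as lowercase letters, and BRAKER never reads the repeat GFF or summary table, so it would have seen an unmasked genome and called the transposons' open reading frames as genes.

Count the lowercase bases in the files from before and after tidying:

`grep -v '^>' genome.fa | tr -cd 'acgt' | wc -c`

You should get about 52% of the assembly length.

- If only the earlier file has lowercase, the script is responsible. Return to the .masked file and shorten just the headers with `sed '/^>/s/[[:space:]].*//' genome.fa.masked > genome.soft.fa`, which keeps everything before the first space.
- If neither has lowercase, you may have tidied the original assembly, or run RepeatMasker without -xsmall. There's no need to repeat that run, because `bedtools maskfasta -soft` will apply your GFF to the original assembly, provided the names match.
- If both are properly masked, check braker.log for the genome path and masking options. Older versions need --softmasking, while recent ones use it by default.

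Rerun BRAKER in a fresh directory with a new species name, because the existing AUGUSTUS parameters were probably trained partly on transposons. That is also why rerunning beats simply deleting the bad models. You can reuse your RNA-seq BAMs as long as the sequence names and coordinates match the corrected FASTA, so compare headers before launching.

The count should fall substantially, probably to somewhere in the teens or twenties of thousands. Some transposon genes will survive, since softmasking discourages predictions without forbidding them, and expressed elements can have RNA-seq support. Screen the remainder with InterProScan or TEsorter, and remove models that have transposon domains and coding sequence mostly inside repeats. Avoid filtering on overlap alone, as custom libraries can pick up real multicopy families such as odorant receptors. Protein BUSCO completeness should barely move after filtering.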